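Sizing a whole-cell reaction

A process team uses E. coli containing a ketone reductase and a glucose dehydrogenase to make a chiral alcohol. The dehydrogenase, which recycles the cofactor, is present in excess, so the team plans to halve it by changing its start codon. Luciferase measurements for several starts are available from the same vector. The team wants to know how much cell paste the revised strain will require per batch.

The usual calculation takes the codon that halves luciferase and assumes that it halves the dehydrogenase, but codon strength depends on the gene that follows. Even with identical upstream DNA, values can move severalfold in either direction and change rank. Cofactor recycling could become limiting, leaving the batch badly undersized.

Obtain the strain before doing the arithmetic. Inspect the dehydrogenase for early in-frame starts that could bypass the change. Randomize all three bases of its start codon, and confirm an even mixture by sequencing. Screen about 100 colonies for alcohol production, which gives a 99% chance of including a suitable variant if three codons would serve. Compare conversion and biomass with the parent, then sequence, reconstruct and retest the best, whatever their codons. Claim a halving only after measuring protein.

Now divide the required production rate by the measured rate per gram of paste under process conditions. Too few genes have been examined to predict how far the luciferase estimate would have missed, so the batch size must rest on this direct measurement.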